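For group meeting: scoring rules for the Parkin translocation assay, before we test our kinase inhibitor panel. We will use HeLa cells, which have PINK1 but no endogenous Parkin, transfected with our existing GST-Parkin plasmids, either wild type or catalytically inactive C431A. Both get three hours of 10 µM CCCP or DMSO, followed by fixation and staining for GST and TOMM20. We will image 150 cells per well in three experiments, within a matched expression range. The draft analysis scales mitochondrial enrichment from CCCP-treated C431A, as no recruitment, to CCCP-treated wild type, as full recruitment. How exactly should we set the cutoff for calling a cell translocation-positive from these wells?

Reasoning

The cutoff depends on whether CCCP-treated C431A really represents no recruitment, so I would start with why that mutant usually stays cytosolic. PINK1 phosphorylates ubiquitin already on mitochondria, Parkin binds it, and active Parkin then adds more ubiquitin, creating more binding sites. C431A cannot drive that amplification, and HeLa cells have no endogenous Parkin to do it instead. But the mutant can still bind phosphorylated ubiquitin, and the initial sites are still made.

That makes the tag matter. GST dimerizes, so each particle carries two Parkin molecules and could hold on to sparse sites much more tightly than a monomer. I therefore see a real risk that GST-C431A accumulates on depolarized mitochondria without any ligase activity. I can't say how strongly, but calling that zero would subtract real PINK1-dependent recruitment, compress your scale and make partly recruited cells look negative. An inhibitor that blocks PINK1 could even score below zero.

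Could something else mimic enrichment? Overexpression aggregates are a smaller concern given your matched expression range and should also appear in DMSO. CCCP changes mitochondrial shape, but a ratio to adjacent cytoplasm should limit that effect. Three hours is ample for recruitment and generally too early for wholesale mitochondrial clearance.

I would therefore set the cutoff from the DMSO wells. For each cell, divide background-subtracted GST intensity within the TOMM20 mask by that in nearby cytoplasm, excluding the nucleus. Within each experiment, call a cell positive above the 99th percentile of DMSO cells carrying the same construct, pooling replicate wells if available, or use the 95th if you have only 150 cells. Fix that rule before testing inhibitors. Scale from wild type in DMSO to wild type in CCCP, and report CCCP-treated C431A as a measured condition that may well be positive.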